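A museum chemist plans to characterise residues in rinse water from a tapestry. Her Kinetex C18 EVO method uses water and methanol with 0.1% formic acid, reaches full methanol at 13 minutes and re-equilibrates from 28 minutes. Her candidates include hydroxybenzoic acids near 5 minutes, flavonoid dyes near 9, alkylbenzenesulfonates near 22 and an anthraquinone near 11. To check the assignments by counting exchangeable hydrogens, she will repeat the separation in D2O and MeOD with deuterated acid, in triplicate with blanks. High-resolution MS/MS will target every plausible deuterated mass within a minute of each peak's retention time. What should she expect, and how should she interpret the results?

For the hydroxybenzoic acids, flavonoids and anthraquinone, deuterated solvents should change retention only modestly. These compounds elute during the gradient, where rising methanol content dominates, so a one-minute window will probably hold them. Back-exchange should be limited with both solvents and the acid deuterated. Some flavonoids can also exchange activated ring hydrogens, but this is usually slow on a chromatographic timescale, and targeting every plausible mass accommodates it.

The alkylbenzenesulfonates are different. At 22 minutes, they emerge about nine minutes after the programme reaches full methanol, much later than hydrophobicity alone would suggest. A likely explanation is that the EVO surface carries some positive charge in weakly acidic eluent and holds these permanent anions electrostatically. Their elution would then depend on surface protonation and competition from formate, both of which can change on deuteration. During an isocratic hold, there is no rising gradient to compress that difference, and a change of little more than ten per cent in the time spent there would exceed the window. The direction and size are uncertain, but the peaks could move by minutes, or even run into re-equilibration. Triplicates and blanks would merely reproduce their apparent absence.

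The mass shifts also need reading with the ionisation step in mind. Each retained deuterium adds 1.0063 Da, but negative ions have lost one exchangeable position. A monohydroxybenzoic acid should therefore gain one unit, a dihydroxyanthraquinone one, and quercetin four. An alkylbenzenesulfonate anion should gain nothing. Matching counts support an assignment without distinguishing most positional isomers.

She should keep the scheduled windows for the early compounds, but monitor the unshifted sulfonate masses throughout the run, extending the methanol hold in the first deuterated injection until they appear. A displaced homologous series with the same accurate masses and fragments would support the assignment, whereas an empty window at 22 minutes would be no evidence against it.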